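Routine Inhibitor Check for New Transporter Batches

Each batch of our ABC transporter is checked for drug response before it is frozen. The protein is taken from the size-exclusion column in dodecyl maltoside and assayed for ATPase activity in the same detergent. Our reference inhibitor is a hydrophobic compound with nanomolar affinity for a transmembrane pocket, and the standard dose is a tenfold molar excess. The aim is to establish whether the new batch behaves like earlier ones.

1. Keep the standard dose. Inhibitors that enter through a bilayer may need tens of times more compound in DMPC/DMPA than in native-like lipids, but these detergent samples contain no bilayer, so no lipid comparison is needed.

2. Preincubate one aliquot with inhibitor and another with solvent for one hour, matching detergent and solvent concentrations because both can affect activity.

3. Divide the treated rate by the control rate, which corrects for differences in basal activity.

4. Accept the batch if both that ratio and the control rate fall within the usual ranges, since earlier batches were assayed identically.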